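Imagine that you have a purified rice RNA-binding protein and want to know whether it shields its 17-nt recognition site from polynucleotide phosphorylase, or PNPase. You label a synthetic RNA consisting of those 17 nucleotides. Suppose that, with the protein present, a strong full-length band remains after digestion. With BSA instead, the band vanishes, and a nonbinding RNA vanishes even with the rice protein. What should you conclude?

You may remember that PNPase can destroy a short site despite real binding when the RNA carries a 3′ tail. Not all labs see the same thing, so with a tailed substrate you would compare it with a trimmed one. But count the nucleotides here. The site is seventeen long, and so is the RNA, which leaves nothing to remove. Both controls also behave properly. Read this gel in the ordinary way: divide the surviving full-length signal by the signal with protein but no PNPase, and report that the protein specifically protects its site.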